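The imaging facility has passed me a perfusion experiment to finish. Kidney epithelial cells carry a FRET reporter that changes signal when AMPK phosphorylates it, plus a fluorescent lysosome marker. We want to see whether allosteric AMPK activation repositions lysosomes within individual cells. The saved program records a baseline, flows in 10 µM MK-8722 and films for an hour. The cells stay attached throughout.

My reporter cannot tell why AMPK is active. This much MK-8722 can hinder mitochondria and raise AMP even in normal-looking cells, so I could be filming energy stress too.

I'll perfuse separate chambers across 0.1–10 µM and blot matched dishes for phosphorylated ACC, raptor and AMPK Thr172. For the movies, I want the least drug that strongly phosphorylates the substrates with Thr172 still near resting level, probably no more than 1 µM. Wherever Thr172 climbs, I'll suspect stress and check oxygen consumption before crediting any movement to direct binding.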